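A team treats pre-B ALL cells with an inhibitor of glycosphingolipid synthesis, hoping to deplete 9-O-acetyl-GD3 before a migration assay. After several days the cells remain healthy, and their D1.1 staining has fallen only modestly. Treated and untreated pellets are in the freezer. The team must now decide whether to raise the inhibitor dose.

1. Does the remaining staining justify a higher dose? It does not by itself. D1.1 also binds proteins, so staining could persist after lipid depletion.

2. What should a lysate blot show? Expect numerous bands, including one around 100 kDa attributed to sialylated nucleolin and another around 75 kDa, though patterns may vary. Protein-bound 9-O-acetyl sialic acid can survive blotting.

3. What should decide the dose? Extract lipids from both pellets without alkali and quantify the ganglioside by mass spectrometry. Consider increasing the dose only if substantial ganglioside remains.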